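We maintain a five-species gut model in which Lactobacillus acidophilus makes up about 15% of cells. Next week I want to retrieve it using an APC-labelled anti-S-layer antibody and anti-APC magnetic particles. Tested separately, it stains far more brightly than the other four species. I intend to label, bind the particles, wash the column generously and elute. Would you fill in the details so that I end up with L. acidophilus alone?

I would add a trypsin digestion just before the column. Staining species separately cannot reveal that they cling together when mixed, and generous washing will not detach them. Trypsin can do so while sparing the S-layer signal and magnetic retention.

1. Incubate with antibody for 15 minutes at room temperature and wash (13,000 × g, 5 minutes).
2. Take up the cells in 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum. Add 10 µL particles for 15 minutes at 4 °C.
3. Wash with separation buffer and aspirate completely, or residual serum will inhibit digestion.
4. **Digest in 500 µL of 0.25% trypsin-EDTA for 15 minutes at 37 °C.**
5. Apply to a conditioned column on the magnet, collect the flow-through and wash three times. Remove the magnet and elute with 500 µL buffer.

Your strain and antibody may behave differently, so include an undigested aliquot initially, and shorten step 4 if it costs you target cells. Verify purity with plates and sequencing, since an APC-positive event can contain several species.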